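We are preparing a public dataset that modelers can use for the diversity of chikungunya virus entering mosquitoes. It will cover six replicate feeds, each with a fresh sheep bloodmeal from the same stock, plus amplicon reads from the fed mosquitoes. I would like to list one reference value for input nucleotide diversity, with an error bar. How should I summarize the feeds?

Most people would average all six, but chikungunya in sheep blood can yield surplus low-frequency G>U calls in some batches, roughly tripling or quadrupling nucleotide diversity even without acoustic shearing. One such batch would inflate your mean and error bar.

First equalize read depth, then compare the frequencies of all twelve substitution types across the meals and the mosquitoes sequenced beside them. If G>U is consistently low, average all six. If it stands out in any meals, deposit those with a flag and calculate your reference value from the ones that pass.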